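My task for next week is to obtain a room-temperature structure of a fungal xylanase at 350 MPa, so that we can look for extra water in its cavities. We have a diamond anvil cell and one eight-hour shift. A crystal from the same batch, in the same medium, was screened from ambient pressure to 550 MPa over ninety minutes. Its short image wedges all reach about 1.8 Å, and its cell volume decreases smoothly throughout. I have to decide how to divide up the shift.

I should compress directly to 350 MPa in ordinary increments and collect the same day. An overnight stop at lower pressure is worth trying when a crystal loses diffraction at a conformational transition on the way to the target, probably because its molecules end up in a mixture of states. Our screening crystal went 200 MPa beyond my target with its resolution intact and no break in its volume curve. There is no such obstacle along this route.

I will spend the first part of the shift on an ambient dataset in the pressure medium. That reference matters because the medium itself could affect loops and bound water, and I do not want to attribute those effects to pressure. Then I will bring a crystal up to 350 MPa, let the pressure reading and unit cell settle, and record a full dataset. I will read the pressure once more at the end to check for drift. Any remaining hours can go to a second crystal in another orientation, since the cell's narrow opening may limit completeness.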